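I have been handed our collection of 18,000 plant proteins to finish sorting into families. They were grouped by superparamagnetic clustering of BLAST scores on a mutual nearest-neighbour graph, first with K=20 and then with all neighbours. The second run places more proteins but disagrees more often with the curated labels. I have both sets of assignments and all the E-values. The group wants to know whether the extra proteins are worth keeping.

I can't charge the extra errors to the extra proteins yet. Raising K also gave established clusters new edges, which may have blurred their boundaries. Most of the damage could lie there while the newcomers are mostly right. Evidence for that split is limited, so I'll score shared, gained and lost proteins separately:

Error change = change among shared + errors among gained − former errors among lost.

If the shared term dominates, discarding newcomers would sacrifice good assignments and leave most of the damage behind.

In that case I should raise K gradually. I'll cluster at K=2, scan temperature and collect the leaves, meaning clusters that melt without splitting into two or more subclusters of at least three members. I'll freeze those assignments and replace each leaf with the member having the smallest summed distance to the rest. Representatives and unassigned proteins then go through K=6, and likewise 20, 64 and all neighbours, with representatives scored by their earliest assignment.

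Freezing preserves early mistakes too, so I'll compare coverage and error with fixed-K runs at every stage.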